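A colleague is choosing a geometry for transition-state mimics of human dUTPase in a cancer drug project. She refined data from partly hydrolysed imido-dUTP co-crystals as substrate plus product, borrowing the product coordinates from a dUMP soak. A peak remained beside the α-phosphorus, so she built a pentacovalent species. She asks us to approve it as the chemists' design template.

Hold the template until the product reference is checked. Added dUMP can bind in a relaxed pose, whereas product formed in place can keep its post-inversion oxygen at that peak, even without ordered metal or leaving group. Age identical co-crystals, adding no analogue, until omit maps show only the monophosphate. Build it from that density, then refit with tetrahedral substrate and product occupancies summing to one. Evidence for this effect is limited to one enzyme, so compare both poses. If the aged pose removes the peak, these data cannot justify her template.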